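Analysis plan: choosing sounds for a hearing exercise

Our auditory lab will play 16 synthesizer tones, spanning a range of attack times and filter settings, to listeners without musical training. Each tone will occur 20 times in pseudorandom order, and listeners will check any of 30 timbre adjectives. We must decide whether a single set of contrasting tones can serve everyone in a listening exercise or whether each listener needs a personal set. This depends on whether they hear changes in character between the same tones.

Low agreement on adjectives will not by itself justify personal sets. One listener might go from "dull" to "bright" just where another goes from "warm" to "harsh." Adjective-by-adjective correlation would miss that common contrast, even with each adjective's mean removed. Comparing within-person distances recovers such agreement for touch evoked by nerve stimulation, but its benefit for timbre is unconfirmed, so we will run both analyses before choosing.

1. Each listener's responses will become a tone-by-adjective table of selection proportions, p.
2. Within that table, the separation of tones a and b will be d(a,b) = √Σₖ(p(a,k) − p(b,k))², summed over adjectives k. A change of a given size then counts equally whichever adjectives express it.
3. We will retain the 120 unique distances per listener, excluding each tone's zero distance from itself.
4. For every two listeners, we will obtain Pearson's r for their distances and, separately, for their adjective proportions.
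5. We will repeatedly permute one listener's tone labels and recalculate both correlations to find chance levels.
6. We will repeat the correlations and permutations within clusters of tones, such as abrupt and gradual onsets, to separate broad agreement from detailed agreement.

Should neither measure beat chance, we will correlate results from two halves of each listener's trials. Poor repeatability will call for better data, whereas repeatable but unshared patterns will favor personal sets.

Should adjectives beat chance and agree as well as distances, we will use either to select a common set.

Should distances beat adjectives and chance, selection will rest on distances. If that holds only overall, the common set will contrast tones from different clusters. If it holds within clusters too, we will add finer contrasts, choosing pairs that are consistently far apart across listeners.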